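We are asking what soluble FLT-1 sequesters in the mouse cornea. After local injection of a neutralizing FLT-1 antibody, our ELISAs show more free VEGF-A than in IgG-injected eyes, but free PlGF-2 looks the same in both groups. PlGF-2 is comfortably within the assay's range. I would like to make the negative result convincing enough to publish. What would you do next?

Most people would add more mice, but replication cannot reveal a pool that the antibody never releases. An FLT-1 antibody can dislodge VEGF-A while leaving PlGF-2 bound, despite their overlapping sites. How far this holds in tissue is unknown, so check your reagent. Bind each ligand to plated FLT-1 first, then incubate for about six hours with antibody or isotype at corneal exposure levels, holding ligand constant. Wash, detect retained ligand, and compute displacement from background-corrected readings as 1 − (antibody / isotype). If PlGF-2 resists, knock down soluble FLT-1 before claiming a negative.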